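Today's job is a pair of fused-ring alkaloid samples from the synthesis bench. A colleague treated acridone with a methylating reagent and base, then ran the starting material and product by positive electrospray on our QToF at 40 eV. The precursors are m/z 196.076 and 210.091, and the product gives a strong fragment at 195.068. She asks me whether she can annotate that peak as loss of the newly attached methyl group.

The scaffold here is acridone, which has no pyrroloiminoquinone core. That matters because I would distrust this annotation in a makaluvamine or discorhabdin. Members of those families can shed •CH₃ and CH₄ at 40 eV without having any methyl group, apparently by rearranging their shared core. Nothing in her flask contains that core, so I can read the spectrum in the ordinary way.

Protonated acridone is calculated at 196.0757, and one methylation takes it to 210.0913. Subtracting 15.0235 for a methyl radical gives about 195.068, just where her fragment lies. Cleavage of a methyl from a heteroatom on a stable aromatic system is a familiar process, and it fits the reaction she ran.

I'll make my routine check that the fragment and precursor elute together, then tell her to label the peak [M+H−CH₃]⁺• and treat it as support for successful methylation. Nitrogen is the expected site under these conditions, and her usual product NMR will confirm the position. I see no reason to order extra standards or hold up her write-up.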